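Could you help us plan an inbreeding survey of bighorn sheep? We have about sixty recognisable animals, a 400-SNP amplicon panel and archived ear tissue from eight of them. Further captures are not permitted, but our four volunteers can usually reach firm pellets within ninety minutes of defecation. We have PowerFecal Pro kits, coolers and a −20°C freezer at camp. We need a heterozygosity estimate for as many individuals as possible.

Have the volunteers shake each pellet in lysis buffer where they find it, and keep only the wash. The sheep's cells coat the outside, and freezing pellets whole for later shaving could cost you well over half your loci.

Issue wide tubes containing 800 µL of CD1. One pellet should tumble freely in each without breaking, and then be removed. The wash goes into the cooler, and into the camp freezer as soon as possible. Ship it frozen and extract within a month, feeding it straight into the kit. Use one hour at 65°C and seven minutes of vortexing at maximum speed, and concentrate the final 100 µL eluate to 50 µL.

Begin with the eight tissue-sampled sheep, because this approach rests on koalas in a humid climate and may not suit pellets that dry quickly. Use them to fix one shaking time and force for all volunteers. Inspect the worst samples' missingness and the fraction passing your threshold. Finally, compare calls with the ear tissue, since missed heterozygotes would exaggerate inbreeding.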